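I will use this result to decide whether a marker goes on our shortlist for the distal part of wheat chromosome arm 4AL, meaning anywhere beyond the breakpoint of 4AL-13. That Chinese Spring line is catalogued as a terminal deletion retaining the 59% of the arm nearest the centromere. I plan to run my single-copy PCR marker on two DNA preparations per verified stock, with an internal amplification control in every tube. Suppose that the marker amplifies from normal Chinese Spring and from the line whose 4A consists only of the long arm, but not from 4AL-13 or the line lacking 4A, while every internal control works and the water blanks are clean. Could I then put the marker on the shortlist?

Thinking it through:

Amplification from normal Chinese Spring but not from the line lacking 4A assigns the product to that chromosome. Wheat's related genomes often complicate this, because a primer pair can amplify homoeologous copies. Here, though, any such copy would still give a band when 4A was missing, so cross-amplification does not explain the pattern. The product from the long-arm line then places the target on 4AL.

The distal assignment rests on an absent band, so I consider whether 4AL-13 could be a false negative. Degraded DNA, inhibitors or a failed reaction should affect the internal control too, and a sporadic failure would have to recur in both preparations. A primer-site polymorphism is unlikely because the stocks share the Chinese Spring background. Clean blanks and consistent negatives also argue against contamination creating the positive results.

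Then there is the direction of the inference. The deletion line keeps the proximal 59% of the arm, so a long-arm marker missing from it belongs in the distal 41%. That fraction is a cytological estimate and does not translate exactly into a sequence coordinate, but the shortlist is defined by the breakpoint itself, so the imprecision does not matter. Chromosome 4A also carries ancient inversions and segments translocated from 5A and 7B. These affect comparisons with other chromosomes, but they are common to all these stocks and do not change the physical assignment.

Deletion stocks can carry additional, uncatalogued losses. One on another chromosome could not explain this result, since the marker is independently assigned to 4AL. It would take a second loss within the retained part of that same arm, covering this particular marker. Nothing given suggests that, and it is much less likely than the known deletion being responsible.

Yes, with that pattern you could put the marker on the shortlist. I would be confident in reading it as lying on 4AL beyond the 4AL-13 breakpoint.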